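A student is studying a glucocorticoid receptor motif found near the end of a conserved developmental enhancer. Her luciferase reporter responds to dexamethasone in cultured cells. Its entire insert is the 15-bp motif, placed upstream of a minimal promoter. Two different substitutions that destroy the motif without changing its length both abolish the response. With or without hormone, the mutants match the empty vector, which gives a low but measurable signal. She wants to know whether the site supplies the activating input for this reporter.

Start with what can produce the light. After normalization for transfection, write the wild-type signal as W = B + R + S. Here B is the basal signal, R is what the rest of the insert adds by itself, and S is the further contribution of the site's region, including any cooperation.

A substitution is meant to remove S. In a full enhancer, however, it might also leave a damaged complex that disables the remainder, or leave a neighboring repressor unopposed. As simple bookkeeping, the mutant then gives M = B + fR, where f is the fraction of the remainder's activity that survives. Subtraction gives:

W − M = S + (1 − f)R.

The second term is why substitutions can overstate necessity, even when several agree. Where it may exist, one deletes the site with its neighborhood, then investigates disagreement using inversions with and without the substitution, and mutations of neighboring sites.

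Here the motif is the entire insert. There is no remaining enhancer to disable and no neighboring enhancer site for a repressor to occupy. Thus R = 0 and W − M = S. The empty vector already represents removal of the whole region, and it agrees with both mutants. The ordinary analysis applies:

1. Divide each well's reporter signal by its transfection control.
2. For each construct, divide the normalized signal with hormone by that with vehicle.
3. Compare this induction among wild type, both mutants and empty vector across independent transfections, and report the uncertainty.
4. Confirm that the mutants agree, which makes an accidentally created binding site an unlikely explanation.

She can conclude that the site supplies the hormone-dependent activating input in this reporter, with no truncations or inversions needed. Whether the complete enhancer or the native gene needs the site is a separate question.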